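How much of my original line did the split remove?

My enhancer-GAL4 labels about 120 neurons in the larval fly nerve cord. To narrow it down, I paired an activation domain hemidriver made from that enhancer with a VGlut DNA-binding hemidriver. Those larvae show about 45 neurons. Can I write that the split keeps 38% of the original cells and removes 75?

Best answer: Neither figure follows yet. Both require all 45 neurons to be among the original 120, but your split uses different transgenes and may label cells that the GAL4 never showed. Any such cells inflate the share kept and hide some of those removed.

Test membership directly by matching individually identifiable neurons between the lines. If you really want the glutamatergic share, probe VGlut RNA in the original GAL4 larvae and divide double-positive cells by all reporter-positive cells in each animal. Meanwhile, report the counts separately, with genotypes, spreads and sample sizes.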